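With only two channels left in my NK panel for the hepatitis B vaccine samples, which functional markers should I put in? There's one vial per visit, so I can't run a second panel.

I'd use CD107a and IFN-γ. Together they cover degranulation and cytokine production, which can move independently after vaccination. CD107a mainly picks up antibody-driven activation through CD16, while IFN-γ also reflects help from antigen-specific T cells and accessory cytokines. Give IFN-γ the brighter, cleaner channel, such as PE or APC, because responses to HBsAg are likely to be small.

For whole PBMC, rest the thawed cells for a few hours, then stimulate 0.5–1 million per round-bottom well for about 18 hours with unadjuvanted HBsAg, titrated beforehand over roughly 1–10 µg/ml. Have the CD107a antibody in the culture from the start, and add brefeldin A and monensin only for the last four to six hours, since earlier addition blocks the IL-2 help. For a purely antibody-driven assay, use plate-bound HBsAg and plasma for five to six hours, adding the inhibitors after the first hour.

If you can't fix and permeabilise, choose CD107a and CD25, but don't assume CD25 measures T cell help. With influenza antigen it can follow IgG and type I interferon rather than IL-2, making IFN-γ the better readout of help. This varies between labs and may differ for HBsAg, so check your markers with anti-IL-2 and an isotype control on a spare donor. TNF largely overlaps with the first pair, and perforin and granzyme B say more about capacity than about a response to antigen.

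If CD16 is already in the panel, its loss gives you a third activation readout for free. Just keep it out of the NK gate, or you'll exclude responders. Choose your serum deliberately too, because pooled AB serum often contains anti-HBs from vaccinated donors and can make baseline samples look responsive. FBS with a fixed percentage of same-visit plasma captures each person's antibody contribution along with any cellular change. To isolate the antibody effect, test paired pre- and post-vaccination plasma on the same cells, using a reference donor to spare your vials.

With one vial per visit, rehearse everything on a spare vaccinated donor, and run all of a participant's visits together. If cells are short, prioritise the unstimulated and HBsAg wells, followed by a small IL-12 plus IL-18 positive control.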